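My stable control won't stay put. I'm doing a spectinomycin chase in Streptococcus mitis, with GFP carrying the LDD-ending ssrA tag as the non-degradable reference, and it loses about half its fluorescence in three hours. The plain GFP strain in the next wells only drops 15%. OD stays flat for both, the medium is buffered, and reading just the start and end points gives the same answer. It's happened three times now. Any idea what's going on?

Your LDD protein is probably being degraded slowly. That ending weakens ClpXP recognition but doesn't guarantee stability, and other proteases may attack the exposed tail. In S. pyogenes it acts as a mild degradation tag over hours, and S. mitis may well be similar. Your controls argue against bleaching, acidification and lysis. Taking plain GFP as the baseline, the extra loss corresponds to a half-life of about four hours.

Use untagged GFP as your stable reference and report LDD as a slowly degraded variant. Keep the strain, since it could suit imaging shutoff over hours if faster tags are too dim. If you need a tagged control, try a DDD ending and chase it first.

To confirm, run an anti-GFP western on equal culture volumes at zero and three hours. A fading band means proteolysis, while an unchanged one points to lost fluorescence. Subtract a nonfluorescent strain's background too, since falling autofluorescence would distort the dimmer strain more.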